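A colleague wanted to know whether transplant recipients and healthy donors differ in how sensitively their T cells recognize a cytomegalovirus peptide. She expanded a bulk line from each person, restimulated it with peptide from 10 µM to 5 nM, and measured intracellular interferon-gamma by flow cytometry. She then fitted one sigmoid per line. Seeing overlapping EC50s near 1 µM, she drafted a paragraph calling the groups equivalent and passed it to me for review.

The fits support a narrower claim, which is that the typical responding cell is similar in both groups. A bulk line contains many clones, and its midpoint is set by the majority. If a tenth of the responders were a thousand times more sensitive, the EC50 would drop by only about a fifth, although the dose giving 5% of maximum would drop about fiftyfold. Those cells would form a shallow tail, which a single sigmoid smooths over and a 5 nM floor cuts short. I recommend rerunning the experiment as follows.

1. Use lines at the same stage of expansion, and confirm that they contain similar proportions of specific cells.
2. Above all, carry the dilutions to about 10 pM. Use roughly threefold steps from 10 µM to 10 nM and tenfold steps thereafter, going further if pilot lines still respond.
3. Run duplicates and several unstimulated tubes, and acquire enough events to resolve a few percent of the maximal response.
4. Define the main outcome beforehand as the lowest dose at which the cytokine-positive percentage, before subtraction, is at least double the unstimulated value. Require positivity at the higher doses too, and set a minimum number of excess events.
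5. Compare the groups by Mann–Whitney test, tying any lines that never turn negative. Show the raw curves, with EC50 as a secondary result.
6. Rule out response size as the explanation. With unit slope, twice the response halves the last positive dose without any change in avidity. Backgrounds should be comparable, and the tail should remain when each curve is expressed as a fraction of its own maximum.

Support for this readout is limited, and this antigen may show no tail. She should repeat several titrations and, if possible, check whether the same lines also stain at twice the control level with unusually dilute peptide–MHC tetramer.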